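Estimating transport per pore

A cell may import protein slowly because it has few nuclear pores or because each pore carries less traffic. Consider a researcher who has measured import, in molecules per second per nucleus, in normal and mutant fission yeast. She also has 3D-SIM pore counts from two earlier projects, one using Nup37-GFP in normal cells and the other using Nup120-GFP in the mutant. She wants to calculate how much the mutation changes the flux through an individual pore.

Recount both genotypes with one tagged nucleoporin and one fluorophore before dividing import by pore number. Counts depend reproducibly on the marker, and choosing equally bright members of one subcomplex offers no protection. Any offset passes directly into the answer, so a marker that reads low makes each pore seem faster.

Measure import and counts at the same cell cycle stage, with normal cells included in every experiment. Divide each mutant mean by its own control mean, and calculate:

Relative flux per pore = relative import per nucleus / relative pore count per nucleus.

Report this across independent replicates. A second marker needs its own baseline, measured beside the first, and should be compared through these ratios. The evidence on offsets is too thin to supply a conversion factor.

Absolute flux also requires dividing counts by the fraction recovered from simulated nuclei with realistic blur and noise. That corrects for merged neighbors but leaves marker differences, so state the marker. Finally, check fluorescence per nuclear area in unreconstructed images, because clustering can lower counts and inflate the apparent flux.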